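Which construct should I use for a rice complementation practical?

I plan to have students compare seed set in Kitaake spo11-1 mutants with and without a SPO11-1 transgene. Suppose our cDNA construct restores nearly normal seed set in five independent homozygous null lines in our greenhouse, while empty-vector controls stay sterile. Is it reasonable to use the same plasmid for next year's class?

Yes. The concern about cDNA comes from dCas9-SPO11-1 driven by the maize ubiquitin promoter in Kitaake, where the genomic version rescues sterility and the cDNA version fails, for reasons still unsettled. Outcomes vary among labs, so what counts is a rescue test in your own plants.

Five independent fertile lines beside sterile controls would be exactly that test. Whatever hampers the cDNA fusion, your construct would be doing the job you need, and recloning would gain you nothing. Keep the plasmid and have the class score seed set against the empty-vector controls.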